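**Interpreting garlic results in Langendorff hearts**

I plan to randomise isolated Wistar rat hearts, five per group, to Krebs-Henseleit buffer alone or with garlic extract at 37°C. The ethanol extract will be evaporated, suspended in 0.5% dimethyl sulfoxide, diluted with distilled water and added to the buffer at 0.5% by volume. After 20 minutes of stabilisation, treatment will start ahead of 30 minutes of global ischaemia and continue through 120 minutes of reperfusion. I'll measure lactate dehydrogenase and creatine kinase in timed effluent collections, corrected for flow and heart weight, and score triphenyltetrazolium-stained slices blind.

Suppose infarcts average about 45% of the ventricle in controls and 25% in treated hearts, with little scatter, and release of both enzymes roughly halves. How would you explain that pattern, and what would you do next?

The first thing I would check is the vehicle, since the controls receive buffer alone and dimethyl sulfoxide can scavenge radicals and alter ischaemic injury. However, a 0.5% solution added at 0.5% by volume gives at most 0.0025%, roughly 0.35 mM, even before the dilution in water. Cardiac effects are generally associated with concentrations tens to hundreds of times higher, so I cannot plausibly get a 20-point fall in infarct size from this trace. The ethanol has been evaporated, and the added water dilutes the buffer salts by only 0.5%, which is also negligible.

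Next I wonder whether the extract could distort the measurements. Reactive garlic sulfur compounds can modify thiols, and creatine kinase has a sensitive cysteine, so lower effluent activity need not mean less leakage. To explain the whole pattern, though, the extract would have to inhibit two different enzymes about equally and also make dead tissue stain as viable. Tetrazolium staining depends on retained dehydrogenases and cofactors, so enzyme inhibition would tend to enlarge the apparent infarct. Two hours of reperfusion is adequate to wash these out of dead cells, and the roughly 44% relative reduction in infarct size agrees well with the halved enzyme release.

I would therefore read this as real protection by the garlic extract, with fewer myocytes dying and consequently less enzyme escaping. Because the hearts are isolated, the effect is on the heart itself. Hydrogen sulfide release, redox signalling and reduced mitochondrial permeability transition are reasonable candidates, but these data do not distinguish among them.

Next I would run a concentration series with a chemically characterised extract, using matched vehicle as routine and recording developed pressure, heart rate and coronary flow. I would then compare treatment only before ischaemia with treatment only at reperfusion, to learn when the protection acts, before testing pathway inhibitors.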